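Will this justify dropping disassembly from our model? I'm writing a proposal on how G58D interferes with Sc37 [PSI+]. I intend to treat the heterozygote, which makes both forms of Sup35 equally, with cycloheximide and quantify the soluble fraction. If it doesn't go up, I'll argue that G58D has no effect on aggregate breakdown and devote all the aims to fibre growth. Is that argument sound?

No, you could discard a mechanism on a result that supports it. Soluble Sup35 falls in wild-type Sc37 cells during a chase, and G58D at 1:1 stops it falling. An unchanged band therefore doesn't show an absence of effect.

Chase a matched wild type and compare the two strains' after/before soluble ratios. Also chase the mutant with guanidine added to inhibit Hsp104. A ratio above wild type that guanidine lowers is indirect evidence of enhanced disassembly, although slower capture could contribute. If you get that pattern, keep disassembly among your aims.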